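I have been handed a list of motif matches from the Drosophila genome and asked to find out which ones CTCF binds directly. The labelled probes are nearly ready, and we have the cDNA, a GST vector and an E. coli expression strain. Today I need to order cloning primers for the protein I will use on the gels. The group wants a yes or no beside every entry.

My first thought was to amplify just the eleven zinc fingers for an easier purification. But that fragment can leave genuine sites unshifted, so I could never trust a "no". I will design primers for the entire coding sequence instead. Bacteria can make enough active full-length GST-CTCF, and if it degrades I will try cooler induction before considering truncation. An entry earns a "no" only when increasing amounts of intact protein shift a known site and leave that probe free. Any blank obtained with the fingers alone goes down as "undecided".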